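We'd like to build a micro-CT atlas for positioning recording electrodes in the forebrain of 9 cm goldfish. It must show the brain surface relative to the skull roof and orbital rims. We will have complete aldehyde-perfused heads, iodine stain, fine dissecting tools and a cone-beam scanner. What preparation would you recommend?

Your coordinates depend on locating a soft-tissue boundary near structures that staining will make exceptionally dense. An X-ray tube emits a mixture of energies, and dense objects let through mostly the high ones. Because reconstruction does not fully allow for this, streaks and dark bands spread into adjacent tissue, where they can pass for edges.

In a fish head the lenses are responsible, as they have a strong appetite for iodine. A band crossing the forebrain could make its surface appear to lie too deep, and every electrode placement would inherit the mistake.

Scan each head unstained first to record the bony landmarks, and then remove both lenses. Keeping the specimen wet, cut a small opening at the limbus, where the cornea joins the sclera. Snip the suspensory ligament and accommodatory muscle, and raise the lens without dragging on the eye. The eye cups should stay, so that the optic nerves and brain are not displaced.

Your skull landmarks can stay too, because stain reaches the brain without a window. Start with 50 mL of 1% iodine and 2% potassium iodide, stirred and exchanged daily for four days. Register each day's scan to the baseline, measuring shrinkage for your coordinates and checking that the orbits are free of streaks.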